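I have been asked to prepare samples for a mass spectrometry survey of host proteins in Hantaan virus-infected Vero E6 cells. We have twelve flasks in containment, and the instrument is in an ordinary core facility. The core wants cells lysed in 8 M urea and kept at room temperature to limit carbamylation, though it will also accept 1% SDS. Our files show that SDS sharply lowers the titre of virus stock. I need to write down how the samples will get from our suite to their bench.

Neither a reagent's denaturing strength nor its effect on free virus tells me whether it inactivates infected cells. Hantavirus in cells can remain infectious after half an hour in unheated 1% SDS or 8 M urea, while milder NP-40 can leave nothing detectable. Our stock titrations therefore cannot clear these flasks. Viscous lysate might shield virus, but that explanation is untested.

My first candidate will be 0.5% NP-40 for 30 minutes at room temperature, and I will ask the core about removing it before analysis. Triton is no substitute. If we can heat before adding urea, I will include that and validate the heated procedure separately.

What matters most is testing the material we will actually send. I will treat replicate infected cultures with the complete buffer, pairing our heaviest cell load with our smallest volume.

Next I will remove the reagent by two rounds of dilution and 100-kDa ultrafiltration. Saline-treated infected cells will go through the same handling to show that live virus is recovered. Micelles can stay above the filter, so I will also spike a little virus into processed uninfected lysate. If either control fails to grow, my negatives mean nothing.

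The retained material then goes onto fresh cells for at least 7–9 days, preferably with further passages. I will test the supernatants by immunostained plaque assay, since hantaviruses barely mark a monolayer.

One positive replicate rejects the treatment. I will record only pass or fail, because survivors multiply and their final titre cannot tell me the fraction killed.

The support for NP-40 is narrow and limited by assay sensitivity, and it may not extend to our buffer or flasks. Everything stays inside until our own test passes and biosafety approves.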